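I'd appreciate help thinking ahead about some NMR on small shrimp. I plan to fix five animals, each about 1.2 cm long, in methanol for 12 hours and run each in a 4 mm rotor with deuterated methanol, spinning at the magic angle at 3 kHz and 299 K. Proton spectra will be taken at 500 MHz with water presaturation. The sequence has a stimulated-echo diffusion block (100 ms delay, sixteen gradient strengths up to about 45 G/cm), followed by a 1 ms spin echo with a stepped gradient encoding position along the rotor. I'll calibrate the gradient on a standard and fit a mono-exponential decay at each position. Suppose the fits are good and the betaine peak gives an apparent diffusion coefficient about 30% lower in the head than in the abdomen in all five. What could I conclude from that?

A stimulated echo measures how far molecules move during the diffusion delay. Signal falls as exp(−bD), where b scales with the square of the gradient pulse area and with the time allowed for movement. Over 100 ms, a small solute travels roughly 10 µm, so the apparent coefficient reflects local viscosity, binding and obstacles on about the cellular scale.

The position-encoding gradient also adds diffusion weighting, which could matter if it approached that of the diffusion block and varied with it. Here it acts within just 1 ms. Assuming about 0.5 mm resolution, its b value is roughly 0.04 s/mm², against thousands for your strongest diffusion step with pulses of around 2 ms. That costs less than 0.01% of the signal. It also comes after the diffusion gradients have refocused and is repeated identically at all sixteen strengths, so its tiny effect goes into the fitted amplitude and leaves the decay rate alone. It cannot produce a 30% regional difference.

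With the gradient calibrated over the sample length, you can conclude that betaine is less mobile in the head than in the abdomen of these fixed shrimp, consistently across five animals. Its root-mean-square displacement is about 16% shorter there. That fits a more obstructed, viscous or binding environment in the head, although one diffusion time won't distinguish these. The coefficients describe methanol-fixed tissue at 299 K, so report them as such.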